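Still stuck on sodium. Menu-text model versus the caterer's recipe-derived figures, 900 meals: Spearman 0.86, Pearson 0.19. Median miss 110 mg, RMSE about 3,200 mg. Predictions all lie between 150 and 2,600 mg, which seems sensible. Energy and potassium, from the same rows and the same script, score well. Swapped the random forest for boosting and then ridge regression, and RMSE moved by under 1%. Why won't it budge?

A few enormous values in the caterer's sodium column are almost certainly dominating the RMSE. With predictions no higher than 2,600 mg, an RMSE of 3,200 requires reference values far outside that range. One meal off by 96,000 mg, or ten off by 30,000, would do it. No model can predict those, while Spearman and the median barely notice them.

Sort by squared error and read the recipes behind the top 20. I'd look first for batch quantities of salt or stock assigned to one portion, or stock powder entered as the weight of made-up stock. Next come brine or salted cooking water counted as eaten, then unit or decimal slips. If the same ingredient keeps appearing, check its database entry. If the recipes are fine, compare the source file with what you loaded, looking for misread separators or missing-value codes such as 99999.

Salt is about 40% sodium, so 10,000 mg means 25 g of salt on one plate. I'd query everything above about 5,000 mg with the caterer, correct what you can trace, and mark impossible values you can't resolve as missing. Keep meals that really are salty.

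Then retrain, since the bad values may have distorted the fits, and report scores before and after cleaning. If corrections must wait, train on log sodium or with absolute error loss.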